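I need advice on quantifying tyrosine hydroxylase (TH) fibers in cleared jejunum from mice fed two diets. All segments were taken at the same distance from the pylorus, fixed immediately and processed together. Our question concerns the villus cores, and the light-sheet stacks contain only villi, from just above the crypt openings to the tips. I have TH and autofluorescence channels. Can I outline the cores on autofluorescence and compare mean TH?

The natural first choice is to outline on autofluorescence at a consistent position, avoiding torn tissue, and that is right for your stacks.

It becomes unreliable when the region includes the outer wall. There, muscle can peel away unnoticed with the myenteric plexus, and bright bundles from the mesentery can fall inside the outline, so the exterior needs inspecting in 3D. Your volumes contain only villi. Neither the outer muscle nor those bundles contribute any voxels, and you have no need to reconstruct the outer surface.

Go ahead with the diet labels hidden. Choose undamaged villi by the same sampling rule in every stack, and outline their cores, leaving out epithelium and luminal contents. Mask the original TH channel, divide summed intensity by core volume, and average to one value per mouse.

Report the result as villus core TH intensity, since mucosal TH need not all be sympathetic. Brightness also depends on how much enzyme each axon holds, so add fiber length in those cores if you want to compare density.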